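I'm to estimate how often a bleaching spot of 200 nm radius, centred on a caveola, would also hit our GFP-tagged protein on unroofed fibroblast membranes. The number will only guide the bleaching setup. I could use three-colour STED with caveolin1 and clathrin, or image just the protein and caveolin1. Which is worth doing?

This resembles inferring membership from proximity, where an unresolved neighbour's contents get misassigned. Vesicle cargo left in a supernatant is mistaken for free cytosolic protein in that way. Clathrin beside caveolae can likewise make its proteins look caveolar, despite randomization, so a localization claim would need the third colour and individual scoring.

But proximity is all I'm asked for. The beam will bleach GFP within its reach whichever structure holds it. Some may well be on clathrin, and it belongs in my count regardless.

Two colours it is. I'll locate the caveolin1 centres and report the fraction with above-background protein signal within 200 nm.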